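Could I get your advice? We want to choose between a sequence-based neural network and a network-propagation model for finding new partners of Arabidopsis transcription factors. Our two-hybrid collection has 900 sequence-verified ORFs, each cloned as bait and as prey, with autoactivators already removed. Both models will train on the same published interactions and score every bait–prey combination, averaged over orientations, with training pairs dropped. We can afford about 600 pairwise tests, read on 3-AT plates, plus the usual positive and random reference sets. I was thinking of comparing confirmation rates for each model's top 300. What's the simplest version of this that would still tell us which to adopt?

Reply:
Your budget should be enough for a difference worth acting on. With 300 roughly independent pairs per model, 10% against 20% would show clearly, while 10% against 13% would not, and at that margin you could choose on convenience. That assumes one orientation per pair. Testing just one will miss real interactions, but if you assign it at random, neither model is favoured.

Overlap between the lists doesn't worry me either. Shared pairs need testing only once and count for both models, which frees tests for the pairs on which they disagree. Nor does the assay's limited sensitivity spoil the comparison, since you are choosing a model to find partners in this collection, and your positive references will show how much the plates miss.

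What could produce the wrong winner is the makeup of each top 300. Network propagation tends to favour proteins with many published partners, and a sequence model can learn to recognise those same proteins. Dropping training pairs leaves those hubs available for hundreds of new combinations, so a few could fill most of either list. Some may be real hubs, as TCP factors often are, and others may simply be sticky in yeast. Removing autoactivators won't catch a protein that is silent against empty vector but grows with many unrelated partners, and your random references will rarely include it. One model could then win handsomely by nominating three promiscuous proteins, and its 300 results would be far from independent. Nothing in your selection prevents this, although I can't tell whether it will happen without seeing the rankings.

Could a list also mislead while being spread over many proteins? Your matrix pairs every ORF with itself, so a model could nominate 300 self-pairs, involving 300 proteins, and pass any check for hubs. Since bZIP, bHLH and other families commonly homodimerise, those would be unusually safe guesses, and the unpublished ones survive your training filter. The plates would confirm real binding, yet you would have found no protein a different partner. If one model scores self-pairs highly and the other ignores them, that alone could decide the contest.

I would count the self-pairs near the top of each ranking to see how far this applies, and exclude them from both before choosing anything. Then walk down each ranking until you have 300 pairs of different proteins, allowing each protein at most five appearances. Test the lists together and adopt the model with the clearly higher confirmation rate. This needs no extra plates, and a large gap would then be good evidence of better partner finding.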